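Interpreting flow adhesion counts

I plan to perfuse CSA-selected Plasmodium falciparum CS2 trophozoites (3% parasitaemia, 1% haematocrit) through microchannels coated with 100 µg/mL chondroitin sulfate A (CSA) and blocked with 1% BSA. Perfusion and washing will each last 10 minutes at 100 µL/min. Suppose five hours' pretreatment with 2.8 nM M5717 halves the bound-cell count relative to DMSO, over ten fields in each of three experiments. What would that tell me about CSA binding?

The count reflects CSA binding only if few cells stick to the channel or the BSA instead. For the whole drop to come from such background, at least half of your control cells would have to be attached nonspecifically. That is unlikely with CSA-selected CS2, which binds strongly through VAR2CSA, on a blocked surface washed under flow for ten minutes. A small, constant background would actually make you slightly underestimate the effect. A BSA-only channel or soluble CSA competition would measure it.

The drug could also reduce the number of infected cells delivered, but five hours is too short for this slow-killing compound to remove anything like half of them, and trophozoites should not yet be rupturing.

A halved count would therefore show that M5717 pretreatment reduces the ability of infected cells to adhere to CSA by about half under your flow conditions. That fits inhibition of protein synthesis leaving less VAR2CSA, or less of the machinery that displays it, perhaps alongside slowed maturation. It would not mean that affinity or surface VAR2CSA had halved, because adhesion under flow depends nonlinearly on ligand density. Surface staining for VAR2CSA would address that mechanism.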